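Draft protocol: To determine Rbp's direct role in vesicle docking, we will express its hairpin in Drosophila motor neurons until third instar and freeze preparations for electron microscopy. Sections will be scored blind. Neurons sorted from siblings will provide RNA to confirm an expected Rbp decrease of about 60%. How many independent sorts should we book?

Comments: The design verifies only the intended loss. Linked functions can fail together, enlarging that loss's apparent importance. A mutation blocking self-association of the viral protein Rev, for instance, also disturbs its nuclear localization, so export failure is overattributed to self-association.

Here, Rbp could be credited with Unc-13's docking work. Rbp RNAi lowers Unc-13A nearly as far as direct knockdown, and its mRNA by roughly half. It also reduces cac and Rim. These partners should determine the booking.

1. Make unc-13, cac and Rim primary readouts.
2. Estimate variation between pilot sorts, and book enough to resolve a 30–50% decrease.
3. Accept a partner as unchanged only when its confidence interval excludes meaningful loss.
4. Reserve larvae for confirmatory staining, and report any partner loss as a combined perturbation.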